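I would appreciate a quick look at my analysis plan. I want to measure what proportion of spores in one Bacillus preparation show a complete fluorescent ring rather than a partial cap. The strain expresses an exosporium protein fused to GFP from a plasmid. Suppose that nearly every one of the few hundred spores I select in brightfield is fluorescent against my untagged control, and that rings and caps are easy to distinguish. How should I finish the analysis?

Go ahead with the plasmid preparation. The concern with plasmid-borne exosporium fusions is that they can leave a substantial share of spores dark even when nearly all retain antibiotic resistance. When that happens and proportions matter, a single chromosomal copy is the remedy. In your case, nearly every spore chosen in brightfield is fluorescent. That is a direct measure of labeling, and it shows that the problem is absent from this preparation.

Write down your criteria for a ring and a cap, and apply them to all the selected spores using the same imaging and display settings. Keep the few dark spores in the tally as their own category. Divide the number with complete rings by the total n to obtain p, and give the standard error as sqrt(p(1 − p)/n). State the overall labeled fraction beside it, and describe the result as the pattern of the plasmid-borne fusion in this preparation.

Keep your current strain and report the ring proportion from these images.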